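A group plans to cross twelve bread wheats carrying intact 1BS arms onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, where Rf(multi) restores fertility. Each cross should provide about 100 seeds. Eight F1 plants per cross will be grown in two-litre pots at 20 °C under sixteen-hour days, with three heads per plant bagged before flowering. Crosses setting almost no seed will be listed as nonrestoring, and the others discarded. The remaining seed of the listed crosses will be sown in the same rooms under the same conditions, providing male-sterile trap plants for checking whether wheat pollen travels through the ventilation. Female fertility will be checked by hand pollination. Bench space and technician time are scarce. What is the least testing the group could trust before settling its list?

We should start with what the list has to predict, which is whether the remaining seed of a cross will give male-sterile plants in these rooms.

Could we skip testing and go by the chromosome arms? An intact 1BS makes restoration likely, but does not guarantee a working Rf(multi) allele, and restorers elsewhere could contribute. We therefore need the bagged heads, and should be prepared for a short or empty list.

Might a sterile cross conceal a restorer that is too weak in one dose, or that works at another temperature or day length? That would matter if we were breeding maintainers or moving into the field. Our traps, though, are the same F1 generation under the same conditions, so we are measuring exactly the behaviour we need.

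Could empty heads reflect female sterility? The planned hand pollination covers that. Stray pollen is excluded by bagging before flowering, and three heads on each of eight plants make it unlikely that one damaged head would mislead us. With inbred parents, siblings should be essentially uniform, and substantial segregation would probably show among the eight.

As for effort, we have 12 × 8 = 96 pots and 96 × 3 = 288 bags, leaving about 100 − 8 = 92 seeds per cross. Plainly fertile crosses can be discarded at a glance. The replication earns its space in the nearly sterile ones, where it shows how much seed a trap might set without incoming pollen.

We can settle the list on the single bagged-head trial and hand-pollination check already planned, with no markers, further generations or other environments. We should expect most crosses to restore, and can be quite confident that any consistently sterile ones will behave the same way when resown.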